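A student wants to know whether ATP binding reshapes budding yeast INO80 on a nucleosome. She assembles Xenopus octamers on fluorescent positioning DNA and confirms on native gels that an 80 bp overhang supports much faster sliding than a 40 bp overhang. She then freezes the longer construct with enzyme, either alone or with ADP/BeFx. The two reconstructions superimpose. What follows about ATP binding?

A reconstruction reflects the states that enzyme and substrate populate together. Histones help set those populations, so foreign ones could leave an activated state too rare to see. The overhang control cannot detect this: if histones scale both rates by c, then (c × k80)/(c × k40) = k80/k40. For yeast INO80 on frog histones, c is roughly 1/45, yet it cancels completely.

Her conclusion therefore holds only for frog nucleosomes. She should assemble yeast H2A, H2B and H3 with Xenopus H4, an acceptable substitute, compare absolute rates on identical DNA, and repeat both reconstructions.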